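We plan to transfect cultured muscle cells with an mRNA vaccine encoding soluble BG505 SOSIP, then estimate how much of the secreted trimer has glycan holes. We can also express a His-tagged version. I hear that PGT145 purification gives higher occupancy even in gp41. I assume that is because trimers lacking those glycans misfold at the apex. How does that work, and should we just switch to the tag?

Use both routes on one harvest of the tagged version. PGT145-purified BG505 does exceed tag-purified trimer in occupancy by over 20% at a few sites, including N611 and N618. The reason is less secure than the observation. Selection of better-glycosylated trimers is the leading interpretation, and your folding mechanism is a plausible guess about how that would arise. It may instead be that sparsely glycosylated monomers or dimers trail into the tag route's trimer peak and pull its values down, so switching would not guarantee a better answer. I also wouldn't count on the same pattern in mRNA-transfected muscle cells.

Put half the medium over PGT145 and half over Ni-NTA, followed by size exclusion to collect trimer. Measure both in replicate and calculate vacancy at each site as one minus fractional occupancy. If they agree within error, use either. Confirm any gap with a fresh transfection.

A purified protein vaccine would be described by its manufacturing route, but nothing purifies the trimer made from your mRNA. Report both labeled estimates, and keep any site reproducibly vacant by either route on your list of candidate holes.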